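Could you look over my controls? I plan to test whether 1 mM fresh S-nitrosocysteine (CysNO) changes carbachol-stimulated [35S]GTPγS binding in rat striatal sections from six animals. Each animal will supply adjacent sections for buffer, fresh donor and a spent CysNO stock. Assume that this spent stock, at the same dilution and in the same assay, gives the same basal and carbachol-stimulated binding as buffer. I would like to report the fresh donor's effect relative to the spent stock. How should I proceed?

Binding in a treated section reflects everything in the solution applied, including whatever remains after a donor decays. That matters when an old stock is assumed to be inert merely because its S-NO absorbance has gone. CysNO kept for two days in room light and air almost abolishes receptor-stimulated binding in rat brain sections, which makes it useless as a reference.

Your stock, however, matches buffer for both basal and stimulated binding, at your dilution and in your assay. It is therefore a valid negative control.

Make the active CysNO just before use. Apply the three treatments for 60 minutes during GDP loading, protected from light and without dithiothreitol. Then label for 90 minutes at 20°C, with and without carbachol. Within each treatment, subtract basal from stimulated binding to obtain the muscarinic response, which fresh CysNO enhances. Compare fresh and spent donor within each animal, treating the six animals as your replicates, and show the buffer values alongside. Go ahead and report the effect relative to the spent stock.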